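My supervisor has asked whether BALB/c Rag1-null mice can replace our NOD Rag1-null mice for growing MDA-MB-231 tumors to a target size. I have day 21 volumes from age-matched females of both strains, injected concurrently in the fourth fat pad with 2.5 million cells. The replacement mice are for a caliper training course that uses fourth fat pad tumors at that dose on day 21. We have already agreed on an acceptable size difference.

Would I need flank groups? They matter when a claim about hosts reaches beyond the tested site, since this line can show strain differences only subcutaneously and a stromal gene effect only in the fat pad. But the course uses exactly the site, dose and day already measured, and only size matters.

I will do the ordinary comparison, estimating the difference in mean log volume and exponentiating it and its confidence limits. If that interval lies within our agreed margin, I will approve the replacement for this fat pad protocol. No flank animals are needed.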